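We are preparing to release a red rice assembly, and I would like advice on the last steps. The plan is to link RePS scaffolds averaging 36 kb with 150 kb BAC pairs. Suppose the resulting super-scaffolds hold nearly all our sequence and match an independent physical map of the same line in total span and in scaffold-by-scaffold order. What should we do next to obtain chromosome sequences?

Super-scaffolds arise when the two end reads of a clone land in different scaffolds, and the program estimates their separation from the insert size. With RePS in rice, inserts four to six times longer than the scaffolds can stretch the result to almost double its true span. Such a build needs intermediate links, for example from a close relative's draft, before the BACs go in.

Your physical map would settle that question. The span would be right, most sequence would be placed, and local order would have independent support from your own line. There would be no inflation to repair, and little to gain from another variety's order.

Finish in the ordinary way.

1. Locate uniquely matching genetic markers on the super-scaffolds.
2. Assign each super-scaffold to a chromosome, then order and orient it using both maps.
3. Review any marker conflicts and list unplaced sequence separately.

Keep the BAC-linked assembly and build your chromosome sequences from it.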